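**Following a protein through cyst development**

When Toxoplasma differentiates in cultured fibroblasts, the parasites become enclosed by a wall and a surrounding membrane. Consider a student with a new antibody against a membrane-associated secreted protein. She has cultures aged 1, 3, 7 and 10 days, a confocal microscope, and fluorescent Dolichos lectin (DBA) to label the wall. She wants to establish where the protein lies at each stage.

No single staining treatment suits all these ages. Mature cysts can lose membrane proteins such as GRA5 when even 0.01% saponin remains in the buffers, creating an illusion of inward movement. Brief exposure preserves the periphery but leaves 1- to 3-day walls unlabeled by DBA.

She therefore fixes three coverslips per age in 4% paraformaldehyde for 10 minutes and quenches with 0.1 M glycine. The localization coverslip receives 0.01% saponin for 10 minutes and, once washed, never meets detergent again. The others are blocked for 30 minutes at room temperature and stained with detergent always present. One receives 0.01% saponin, exposing the day-3 wall. The other receives 0.2% Triton X-100, exposing the day-1 wall and providing an extraction control.

After identifying cysts by transmitted light and a bradyzoite marker, she calculates the share with peripheral signal in each condition. A rim that withstands only the brief exposure points to extraction in the other preparations. An unstained interior after that exposure may simply reflect poor access.

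These conditions rest on limited work in culture and are untested in brain cysts. Any new protein should first be tried at the youngest and oldest ages.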